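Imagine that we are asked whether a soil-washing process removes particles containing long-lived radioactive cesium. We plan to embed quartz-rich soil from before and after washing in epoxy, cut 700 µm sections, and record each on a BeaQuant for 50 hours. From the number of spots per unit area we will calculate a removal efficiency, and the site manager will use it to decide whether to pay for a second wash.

In thick epoxy sections on this instrument, surface air pockets give weak hotspots just where there are no particles. Consider what that does to our answer. Efficiency is one minus the ratio of particles after washing to particles before. Pockets come from making the mount, so even perfectly cleaned soil can show spots, and a good wash can look poor. Nor will the errors cancel in the ratio.

Our main protection is to polish both sets of sections below about 100 µm, where pockets contribute almost nothing.

Next we ask when the counts arrived. Slice all 50 hours into 25 equal windows and graph the percentage of each spot's counts in each. Taken as populations, long-lived particles hover around 4%, pockets build for several hours to a plateau, and dust tails off.

Real grains in a thick mount aren't guaranteed to stay level, so there we discard climbing spots as likely artifacts only if isolated pockets climb while confirmed particles, weak ones included, and an intact blank stay level in that run. We then calculate the efficiency from the screened counts and give the manager that figure.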